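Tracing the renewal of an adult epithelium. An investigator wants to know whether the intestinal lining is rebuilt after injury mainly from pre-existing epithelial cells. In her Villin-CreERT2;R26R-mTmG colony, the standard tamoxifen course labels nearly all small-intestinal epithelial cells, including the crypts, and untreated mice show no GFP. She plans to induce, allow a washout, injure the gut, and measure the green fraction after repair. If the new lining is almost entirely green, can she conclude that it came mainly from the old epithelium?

The essential step is to compare the labeled fraction after repair with the fraction just before injury, and the existing reporter is sufficient for that purpose.

A second reporter is called for when sparse labeling could conceal a fate. In the embryonic lung, for example, Wnt2-CreERT2 induced at E8.5 typically marks over tenfold fewer cells with mTmG than with R26R-EYFP, and an empty compartment is poor grounds for exclusion. In this intestine, however, the reporter already marks nearly the whole compartment without leak. Another allele would have almost nothing left to reveal, whatever makes reporters differ elsewhere.

The experiment therefore follows the ordinary pulse-and-chase procedure.

1. Give the established tamoxifen course, and wait long enough for the drug to clear, so that cells are not newly labeled during repair.
2. Collect a baseline group at the end of the washout. Stain for an epithelial marker such as EpCAM, and divide the number of GFP-positive epithelial cells by the total number of epithelial cells scored.
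3. Injure a second group, and keep a third uninjured for the same interval. Include injured mice that received no tamoxifen, as the routine control for labeling brought on by injury itself.
4. After healing, sample the same intestinal segment in every group, with the same staining and microscope settings. Score regenerated crypts as well as villi.
5. Calculate the green fraction for each mouse, and compare the groups with the animal as the unit of replication.

If the old epithelium supplies the repair, the fraction will stay near its starting value. A large contribution from an unlabeled source would lower it, leaving stretches of red lining. Given an almost entirely green lining and negative controls, the investigator should conclude that repair came mainly from pre-existing epithelium, and report the result with mTmG alone.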